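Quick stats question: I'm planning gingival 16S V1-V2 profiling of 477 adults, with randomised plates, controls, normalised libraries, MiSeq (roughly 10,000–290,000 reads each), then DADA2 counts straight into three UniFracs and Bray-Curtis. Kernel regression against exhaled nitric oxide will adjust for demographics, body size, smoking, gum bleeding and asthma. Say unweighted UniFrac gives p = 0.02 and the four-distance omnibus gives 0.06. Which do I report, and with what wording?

Besides their biology, these samples differ about 29-fold in read depth. Deeper libraries reveal more rare variants, which affects unweighted UniFrac, and Bray-Curtis on raw counts responds directly to library size. Those errors do not cancel within a pair of samples. To create an association, however, depth must track exhaled nitric oxide after adjustment. With randomised plates and normalised libraries, depth should mostly reflect pooling and sequencing variation, so such a link is unlikely. Some lost power is more plausible. Checking depth against nitric oxide and repeating at 10,000 reads would be a reasonable sensitivity analysis.

The more direct risk is selecting the smallest of four correlated p-values. The omnibus accounts for that choice, and a move from 0.02 to 0.06 is about what would be expected.

Report both, with the omnibus as primary: "After covariate adjustment, the overall association between gingival community composition and exhaled nitric oxide did not reach statistical significance (omnibus p = 0.06). Among the four distances, unweighted UniFrac showed a nominal association (p = 0.02, uncorrected for multiple testing), an exploratory finding that may reflect differences in which lineages are present." List the other three p-values, state that counts were unrarefied, and avoid claiming that no association exists.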